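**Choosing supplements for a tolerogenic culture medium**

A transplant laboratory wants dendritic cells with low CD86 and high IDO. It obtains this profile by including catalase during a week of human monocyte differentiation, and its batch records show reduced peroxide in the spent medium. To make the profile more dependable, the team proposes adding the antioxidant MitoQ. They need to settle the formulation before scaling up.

The telling detail is the week of exposure, with peroxide recorded only outside the cells. Over that time, dendritic cells can develop a higher intracellular oxidant signal, apparently by producing more. If the desired profile depends on that rise, MitoQ could raise CD86 and lower IDO, spoiling the product it was meant to improve.

Evidence for this response is limited, so base the formulation on a pilot. Split each donor's cells into four conditions: vehicle, catalase, MitoQ, and both agents. Titrate MitoQ around 20 nM for reduced oxidant signal and preserved viability. From every condition, assay the medium with Amplex UltraRed and peroxidase, and measure CellROX, CD86 and IDO in the cells. Subtract each condition's unstained background from its median CellROX fluorescence, then divide by that donor's corrected vehicle value.

If catalase brightens the cells and MitoQ reverses both the brightness and the profile, leave the supplement out. If MitoQ reproduces or strengthens the profile, oxidant loss is the likelier explanation, and the combination merits further development.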